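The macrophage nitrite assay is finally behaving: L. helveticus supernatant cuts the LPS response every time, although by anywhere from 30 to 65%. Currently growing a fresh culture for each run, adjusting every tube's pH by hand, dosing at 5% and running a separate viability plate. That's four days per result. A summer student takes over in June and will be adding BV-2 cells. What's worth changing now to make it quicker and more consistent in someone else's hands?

Switch to one large frozen batch of supernatant, since fresh cultures probably cause most of the delay and variation. Harvest at a fixed time and OD, adjust to pH 7.4 once, filter, and store single-use aliquots at −80°C alongside matched broth. Compare frozen with fresh once, and confirm key findings with three independent batches.

Drop the separate viability plate. Take 50 µL of medium for Griess, then run resazurin on the remaining cells.

Write a one-page protocol fixing cell density, passage range, LPS lot and timing, with a nitrite curve and reference supernatant on every plate. Have the student reproduce your macrophage result first, then titrate LPS (10 to 1,000 ng/mL) on BV-2 cells. Their broth tolerance may differ, and damaged cells make less nitrite, so also titrate supernatant and plain broth from 5% to about 0.1%. Compare the lines at a dose where broth leaves both at least 90% as viable as untreated cells.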